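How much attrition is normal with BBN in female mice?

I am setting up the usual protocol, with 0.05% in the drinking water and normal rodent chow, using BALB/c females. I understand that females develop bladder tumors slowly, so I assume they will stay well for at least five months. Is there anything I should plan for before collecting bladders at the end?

Plan for substantial losses before week 20, possibly a third. When BALB/c females waste or die on that protocol, suspect invasive urothelial cancer in the ureter or renal pelvis first. Around 85–90% of those evaluable have upper tract cancer by weeks 17–20, while under 20% have bladder cancer. Taking only bladders leaves the deaths unexplained. Weigh from the first month, aim for week 17, and section both renal pelves and full-length ureters alongside every bladder, dead mice included. Stick to one chow, because diet influences which site develops cancer. Evidence is still modest, so run a pilot.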